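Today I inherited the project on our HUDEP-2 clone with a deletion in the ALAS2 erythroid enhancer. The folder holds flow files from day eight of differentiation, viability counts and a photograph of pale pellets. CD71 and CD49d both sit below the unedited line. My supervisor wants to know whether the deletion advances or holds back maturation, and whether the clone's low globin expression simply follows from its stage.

What would actually establish stage here? Pale pellets suggest little heme, and unused iron may be accumulating. Under those conditions both markers can fall even though cells remain immature. I cannot use CD49d as a second witness when the same disturbance may be moving it. Globin is no help either, because heme shortage lowers it regardless.

So I need May-Grünwald-Giemsa cytospins first. With the labels covered, I will count proerythroblasts and basophilic, polychromatic and orthochromatic forms, relying on nuclei and size because poor hemoglobinization changes the color. Those proportions will set my conclusion. Prussian blue and a labile iron probe will show whether iron has built up.

Slides are fallible too, so I will restage after differentiation with 1 mM 5-aminolevulinic acid. Recovery of heme and late forms, with fewer ring sideroblasts, would tie a lag to heme deficiency.

For globin, I will collect unedited cells on earlier days and choose a harvest that looks no more advanced than the clone, without marker sorting. A persisting deficit would argue against delay alone. The marker reversal is thinly documented, so I will not assume it before looking.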